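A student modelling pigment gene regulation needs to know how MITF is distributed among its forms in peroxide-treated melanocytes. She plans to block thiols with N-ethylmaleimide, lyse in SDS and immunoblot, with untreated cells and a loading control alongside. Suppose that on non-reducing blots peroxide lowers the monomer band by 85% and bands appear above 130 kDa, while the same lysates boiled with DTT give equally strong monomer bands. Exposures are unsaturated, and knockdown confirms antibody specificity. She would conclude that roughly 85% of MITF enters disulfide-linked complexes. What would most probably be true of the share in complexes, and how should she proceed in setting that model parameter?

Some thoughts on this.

The 85% measures lost antibody signal at the monomer position, so I need to decide whether all that protein moved upward. Full recovery with DTT argues against degradation or reduced expression. N-ethylmaleimide limits disulfide formation during lysis, and unsaturated exposures make the comparison reasonable. With the new bands above 130 kDa, I am fairly confident that some MITF forms disulfide-linked complexes.

But oxidised MITF could also remain monomeric and go undetected. An intramolecular disulfide or a glutathione adduct survives SDS, and either could obscure the epitope. Internal disulfides could also spread monomer away from its usual position. DTT would reverse these changes, giving exactly the recovery described. Knockdown shows that the antibody recognises MITF, but cannot show that it recognises every oxidised form equally.

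Could the upper bands settle it? Their presence gives no fraction, and their intensity is unreliable because large complexes transfer differently and may bind antibody differently. A small cross-linked pool beside much poorly detected monomer could therefore resemble nearly complete cross-linking. Those would be quite different states in a model of transcription.

To distinguish them, I want separation while the disulfides are intact and detection after they are broken. She can run the alkylated lysate without reductant, treat the excised lane with DTT, and run it into a second gel before blotting. MITF from complexes will drop below the diagonal, while original monomer stays on or near it, and both will transfer and be detected as reduced monomer.

I would read 85% as an approximate ceiling, with a real risk that the share in complexes is substantially lower, although these blots cannot say how much. She should set the parameter from the fraction of total MITF signal released from the high molecular weight region in that second dimension, with untreated cells alongside. Until then, she should vary it over a broad range up to 0.85.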